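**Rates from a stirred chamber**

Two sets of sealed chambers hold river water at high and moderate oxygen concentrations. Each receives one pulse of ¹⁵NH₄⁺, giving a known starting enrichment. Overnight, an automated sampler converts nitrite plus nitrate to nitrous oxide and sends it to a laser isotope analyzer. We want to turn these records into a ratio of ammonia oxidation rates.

Dividing by the starting ¹⁵N fraction, F₀, ignores dilution by regenerated ammonium. At oxidation rate R, labeled product P actually follows dP/dt = R × F(t). Integrating over duration T gives ΔP = R × T × mean F, so:

R = ΔP/(T × mean F).

The conventional answer therefore equals R × mean F/F₀. If that multiplier were 0.8 in one treatment and 0.7 in the other, identical rates would appear about 12% apart, however precise the analyzer. Measure ammonium's F repeatedly in every chamber, and use its time average before forming the ratio.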